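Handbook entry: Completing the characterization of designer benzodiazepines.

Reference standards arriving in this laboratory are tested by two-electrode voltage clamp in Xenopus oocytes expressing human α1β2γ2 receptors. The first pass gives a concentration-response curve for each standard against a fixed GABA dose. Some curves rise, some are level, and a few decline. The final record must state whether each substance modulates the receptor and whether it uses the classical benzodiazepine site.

1. Give every level or declining compound full curves, about 1–3000 nM, with and without 3 µM flumazenil. Following up only potentiators misses compounds whose classical-site enhancement offsets inhibition elsewhere. Suspect this particularly with a 4′ halogen on the pendant phenyl.
2. Challenge clear potentiators with flumazenil near their EC50 and EC80. Expand to full curves if activity survives, since competition or another site could explain it.
3. Pre-apply the drugs and use EC10 GABA. Verify that flumazenil eliminates diazepam's effect, because the interpretation requires a blocked site. Replace oocytes when washout is poor.
4. Divide each current by its own baseline, either GABA alone or GABA plus flumazenil. Correct against time-matched controls, since rundown imitates inhibition.
5. Obtain at least four independent experiments. To exclude noise, require a concentration-dependent fall with a plateau confidence interval excluding 1.
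6. Read the curves together. A fall only under flumazenil suggests opposing actions, although this inference has limited support and identifies no inhibitory site. Similar falls indicate inhibition independent of the classical site. Two level curves call for diazepam competition to check silent binding.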